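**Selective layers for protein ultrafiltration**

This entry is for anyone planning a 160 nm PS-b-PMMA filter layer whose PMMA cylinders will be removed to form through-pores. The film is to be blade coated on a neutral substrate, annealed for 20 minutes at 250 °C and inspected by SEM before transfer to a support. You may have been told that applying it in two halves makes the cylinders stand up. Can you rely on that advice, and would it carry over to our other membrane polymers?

1. **Build this layer from two 80 nm coats.** For the polymer, substrate and anneal described, the advice is sound, and the cylinders run vertically through the entire film. A single 160 nm coat leaves them randomly oriented even after annealing, so it will not provide straight pores across the filter.

2. **Calibrate on spare substrates.** Use 1–3 wt% polymer in toluene, a blade speed of 15–35 mm/s and a gap close to 50 µm. Measure the dry film, since these settings cover a range of thicknesses.

3. **Make sure the first coat survives the second.** Toluene can dissolve what you have already deposited. Measure after each pass, look for stripped patches, and adjust the settings until the lower coat stays largely intact.

4. **Anneal at 250 °C for 20 minutes and inspect a cross-section.** A top view cannot show whether a cylinder reaches the far side.

5. **Use one coat when you want upright polystyrene cylinders.** In PS-b-PMMA with polystyrene as the minority block, a single coat gives vertical cylinders and two coats lay them flat.

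6. **Test before extending the advice.** Double coating might help, harm or do nothing with another chemistry, a non-neutral surface, spin coating or solvent annealing. Going beyond two coats also needs its own check. Make a few films by each route at equal measured total thickness, anneal them in one batch and compare cross-sections. Matching thickness and anneal lets you attribute any difference to the coating route.

7. **Record the outcome in that membrane's protocol.** Matching structures allow either route for that recipe only. A reproducible difference calls for a fixed coat count, so that nobody later changes the pores by saving a pass. For the present protein filter, specify two coats of 80 nm.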